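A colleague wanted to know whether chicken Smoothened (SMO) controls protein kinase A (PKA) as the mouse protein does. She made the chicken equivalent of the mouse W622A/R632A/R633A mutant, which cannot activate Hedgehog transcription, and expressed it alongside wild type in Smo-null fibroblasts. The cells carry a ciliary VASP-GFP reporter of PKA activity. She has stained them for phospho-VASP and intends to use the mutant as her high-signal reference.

The reference needs changing. The mouse triple mutant fails to induce Gli1 yet still lowers ciliary phospho-VASP. Expecting it to stain brightly could be wrong by about the whole distance between null and rescued cells, making a working assay look broken.

She should align the two proteins and make the counterpart of mouse A635S. That change is designed to turn SMO's PKA pseudosubstrate into a substrate, and it does weaken suppression, though not necessarily to the null level.

She should then compare null, wild-type and both mutant lines, matching ciliary SMO among the expressing lines. A starting treatment is 100 nM SAG for 24 hours followed by 100 nM forskolin for 15 minutes. Each cilium is scored as background-corrected phospho-VASP divided by background-corrected GFP. Gli1 mRNA needs its own prediction and its own wells, since a dim cilium does not establish pathway activation.

The evidence concerns tagged mouse SMO, and results vary between laboratories. She should confirm that her new control reads above wild type before relying on it.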